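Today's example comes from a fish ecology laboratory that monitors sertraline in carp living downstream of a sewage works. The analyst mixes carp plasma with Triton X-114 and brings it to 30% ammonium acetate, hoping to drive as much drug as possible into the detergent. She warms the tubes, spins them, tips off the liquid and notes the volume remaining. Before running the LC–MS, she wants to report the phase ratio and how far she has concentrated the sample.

Ask yourselves what she assumed when she tipped those tubes. She assumed that the detergent was at the bottom. With little salt, that is reasonable. At twenty to thirty percent ammonium acetate, however, you can get a sandwich of water, detergent and water. Salt makes the aqueous liquid denser, which probably plays a part. But don't conclude that she should skim the top, because the top is still water.

So what should she do? She starts with a fresh plasma tube, warms it, spins it and counts the layers, looking for the viscous band. She has to look, because we know this behaviour from very limited evidence, and carp plasma may differ.

Next she decants the upper layer and records its volume. Now comes the part I want you to remember. If there were three layers, she slides a microsyringe right down to the bottom and slowly pulls out the lower one, recording that volume as well. She spins once more to check for leftover water, measures the detergent phase, and finally thins it with ethanol.

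Her phase ratio is the detergent volume divided by the sum of both aqueous volumes. Her theoretical preconcentration is sample volume divided by detergent volume. She must tell us whether sample means plasma or the whole mixture, and allow for the ethanol.

Imagine a millilitre of mixture giving 100 microlitres of detergent above 50 of salty water. On a whole-mixture basis, the factor is ten. Tipping alone makes it look like less than seven, inflates the phase ratio and puts that salt in her vial.

To finish, she assays the removed layers for sertraline, compares spikes made before and after extraction for recovery, and examines matrix effects separately. She should also try ten percent salt, where two layers are likely and tipping may be all she needs.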